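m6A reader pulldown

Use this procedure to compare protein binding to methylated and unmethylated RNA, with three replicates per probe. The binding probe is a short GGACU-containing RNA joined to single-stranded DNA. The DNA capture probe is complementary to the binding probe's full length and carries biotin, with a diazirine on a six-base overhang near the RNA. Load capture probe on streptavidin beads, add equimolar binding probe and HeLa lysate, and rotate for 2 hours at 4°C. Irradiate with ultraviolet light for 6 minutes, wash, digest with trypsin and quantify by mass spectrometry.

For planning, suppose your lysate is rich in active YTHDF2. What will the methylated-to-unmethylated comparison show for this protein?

The capture probe is complementary to the full length of the binding probe, so it covers the GGACU site as well as the DNA handle. YTHDF2 recognises m6A in single-stranded RNA, taking the methylated base into an aromatic pocket. In an RNA–DNA duplex, that base is paired and stacked, and largely unavailable.

Some YTHDF2 could bind free probe before it anneals, but a full-length duplex is very stable at 4°C and should win over two hours. Probe that stays unpaired is not attached to the beads and washes away. RNase H in the lysate may also cut the hybridised RNA. The biotin and diazirine are minor obstacles compared with the base pairing.

Expect little YTHDF2 recovery and a methylated-to-unmethylated ratio near one, or at best weak enrichment, despite abundant active protein. This would be a false negative in all three replicates.

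Before running the procedure, shorten the capture probe to pair only with the DNA segment, keeping the diazirine overhang near the exposed RNA. Then confirm YTHDF2 enrichment as the positive control.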